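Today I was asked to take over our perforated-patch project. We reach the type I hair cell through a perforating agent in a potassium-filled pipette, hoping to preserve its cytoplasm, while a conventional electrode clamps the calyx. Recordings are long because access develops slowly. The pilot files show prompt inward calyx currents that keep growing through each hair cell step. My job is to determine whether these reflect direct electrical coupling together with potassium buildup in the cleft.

These currents can appear whenever current and K+ reach the calyx, whether from hair cell channels or straight from a pipette that has lost its seal. Either source follows my commands, and glutamate blockers would remove neither. I could even mistake a failing seal for improving perforation. My priority is therefore to show a membrane on that electrode in every block I use.

I'll begin with unsubtracted holding current. Voltage divided by current should exceed about 100 MΩ; something near 10 MΩ is practically an open tip. Then I'll apply ±10 mV around −100 mV, where most channels are shut. Better access should sharpen the membrane capacity transients, whereas seal loss removes them and leaves a filter-limited edge. I'll also plot current against offset-corrected voltage. I need nonlinear activation and tail currents, and a straight line through zero means failure. Size won't settle it, since a healthy cell can reach 80 nS against an open electrode's 100 nS.

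The calyx gives me a second opinion. A real response from a negative holding potential develops gradually, drops suddenly at repolarization and finishes with a multicomponent decay. An artifact jumps equally on and off. I'll step the calyx by +10 mV as well, and become more suspicious if its slow time constant lies within about 10% of the evoked one.

Blocks that fail, or lack a presynaptic record, stay out.

For survivors, I'll correct for series resistance, which is substantial with perforated patches. End-of-step and immediate tail values give G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Buildup predicts a more positive Erev with greater outward current. For fast coupling, I'll look for calyx action currents mirrored in the hair cell without lag. Separate whole-cell pairs with 15 mM 4-aminopyridine and 30 mM TEA in the hair cell pipette should lose nearly all evoked current on both channels.

The K+ ejection explanation is inferred, and my cutoffs are approximate. I'll track holding current throughout, since partial failures may be harder to spot.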